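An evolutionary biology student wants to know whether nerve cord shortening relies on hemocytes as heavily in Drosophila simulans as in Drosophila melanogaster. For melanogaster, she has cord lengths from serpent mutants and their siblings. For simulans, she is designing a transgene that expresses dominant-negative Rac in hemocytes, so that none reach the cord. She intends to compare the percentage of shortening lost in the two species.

She should eliminate the simulans hemocytes, by preventing their formation or killing them early.

**1. Why could her original design create a false species difference?**

In melanogaster, immobilized hemocytes keep releasing collagen IV into the head. The gut herniates, the cord warps, and shortening fails more severely than when the cells are missing. If simulans responds similarly, it would look more dependent simply because of the tool used.

**2. What should she verify and calculate?**

She should confirm that hemocytes are absent from the entire embryo, head included, before condensation and again later. After scoring damaged embryos and setting them aside for separate analysis, she calculates S = (initial length − final length)/initial length over equivalent stages. She then compares 1 − S(depleted)/S(control) between species.

**3. What remains uncertain?**

The melanogaster evidence is sparse, and its extension to simulans is an inference. Imaging trapped and depleted simulans together would test it. Any killing construct needs validation, and removal measures all hemocyte functions together, so it cannot single out collagen.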